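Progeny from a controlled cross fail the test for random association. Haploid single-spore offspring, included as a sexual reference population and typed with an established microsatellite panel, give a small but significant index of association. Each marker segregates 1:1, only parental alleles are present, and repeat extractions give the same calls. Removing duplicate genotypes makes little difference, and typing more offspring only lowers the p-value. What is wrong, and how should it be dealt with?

Most likely some of your markers are physically linked, and nothing is wrong with the cross. The index of association tests whether loci are independent, but loci close together on a chromosome remain associated after one meiosis, while each still segregates 1:1. More offspring simply give you more power to detect that, and clone correction does not remove it. Even an established panel may never have been mapped, so two markers can overlap or be the same repeat under different names.

To check, test every pair of loci for an excess of parental over recombinant types, correcting for multiple comparisons. Linkage shows as one or a few pairs with recombination well below 50%, or essentially zero for overlapping markers, and these should also stand out in pairwise rbarD, available through pair.ia in poppr. If there is a genome assembly, locate the primer sites with BLAST for independent confirmation, looking for nested, overlapping or nearby amplicons.

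Keep the most informative reliably scored marker from each linked group, redo any clone correction, and rerun with at least 999 permutations. Swapping in the other member of each pair should give the same conclusion. Use the same reduced panel for your field populations, since linkage can contribute there too, and compare rbarD, which depends much less on the number of loci. Markers that are identical in both parents cannot be checked in this cross. If pruning leaves too few, treat each tightly linked group as one haplotype locus or permute it as a block.

If the associated markers lie on different chromosomes, consider selection for particular allele combinations during germination or isolation, or a translocation in one parent. Both can preserve 1:1 ratios. Look for aborted spores or poor germination, isolate again including slow growers, and try different parents if the pattern persists. A weak association across all pairs would instead suggest related spores from only a few meioses, or mixed-in parental isolates, although your clone correction largely excludes the latter. Sampling more fruiting bodies helps there.

If a small association remains, report it as your observed baseline for one sexual generation. Compare effect sizes at matched sample sizes, and do not call a field population clonal on a significant p-value alone.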